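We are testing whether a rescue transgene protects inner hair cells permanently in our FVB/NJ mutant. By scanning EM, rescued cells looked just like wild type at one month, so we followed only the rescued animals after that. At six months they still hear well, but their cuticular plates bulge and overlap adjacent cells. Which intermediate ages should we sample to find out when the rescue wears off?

Such images can arise through ordinary aging, since wild-type FVB/NJ plates may become larger and knobbed by about four months and overhang their neighbors by six. Your rescue may still be working. Before adding time points, image six-month wild types at matching cochlear locations and angles. This check matters because the pattern is documented in only one colony. Then compare radial sections from both groups by transmission EM, as surface views can confuse aging with swelling. Suspect relapse if rescued plates are interrupted or displaced sideways while control plates remain solid and homogeneous.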